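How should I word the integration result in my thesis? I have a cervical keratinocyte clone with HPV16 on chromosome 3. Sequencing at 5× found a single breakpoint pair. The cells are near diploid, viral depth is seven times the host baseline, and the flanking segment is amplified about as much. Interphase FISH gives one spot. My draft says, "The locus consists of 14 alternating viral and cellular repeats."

People usually give the whole viral count to the only site they mapped, but that overlooks arrays that are hard to map. Alternating repeats multiply their junctions, whereas a virus-only run has two at any length. It can go unseen at 5×, blend into the same spot and leave the depths looking compatible.

Your 2 × 7 = 14 is therefore a whole-cell figure. To split it, digest DNA with an enzyme that cuts HPV16 once, blot it and probe for virus. Measure the proportion of signal in the predicted junction bands and multiply by 14. Signal at 7.9 kb belongs to tandem viral genomes or episomes, so include a noncutter to tell which.

Then do fiber-FISH on that passage with separate colors for virus and flank. Score around a hundred virus-positive fibers, flanked or not, and see whether the highest alternating counts match your calculation.

If bench work is no longer possible, write, "The clone carries about 14 viral copies. The data support an alternating array on chromosome 3 but do not exclude additional virus-only arrays."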